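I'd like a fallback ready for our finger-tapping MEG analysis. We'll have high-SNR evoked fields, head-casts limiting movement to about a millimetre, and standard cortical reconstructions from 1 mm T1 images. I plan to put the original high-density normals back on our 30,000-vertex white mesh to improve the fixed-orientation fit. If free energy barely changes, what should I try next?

Most people would blame head motion, but a millimetre leaves little to fix. Consider instead that you are making a more faithful copy of the same simplification. When the copy differs from its predecessor by less than the experiment can sense, the score stays flat, even if the simplification itself is poor.

For you, the simplification is that current leaves the white surface at right angles. Restoring detail alters that direction by some 10°, and MEG's threshold is nearer 15°, so a flat result would probably mean only that the step was too small. Patch averaging is an equally small step. Trying it next could persuade you to abandon orientation just short of a useful change.

Go straight to link vectors, which connect each white vertex with its pial twin. They sit some 25° from white normals, and the modest evidence available favours them. Merely involving both surfaces isn't enough, as smooth variational fields also use both yet help less reliably. Select in the pial mesh exactly the vertices that you kept in the white, and reuse the triangles. Subtract each white position from its pial position, scale to unit length and recompute the lead fields. Then invert the same data, looking for free energy more than 3 above the decimated-normal model.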